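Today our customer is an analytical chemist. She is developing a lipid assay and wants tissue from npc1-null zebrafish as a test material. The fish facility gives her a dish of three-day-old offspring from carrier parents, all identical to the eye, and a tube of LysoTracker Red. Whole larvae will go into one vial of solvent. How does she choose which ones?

Most of you would stain them and hurry to the microscope before the signal fades. You would see a dish full of glowing fish. Healthy larvae have lysosomes too, and at that moment the mutants are only a shade brighter. Every wrong pick dilutes her extract for good.

Fading is exactly what she needs, because the normal fish fade first. So she gives them one hour in 1 µM dye, rinses three times, and puts them in clean egg water in a dark incubator at 28.5°C. Then she walks away for two hours. Underline that, because the wait creates the contrast.

When she returns, she checks that some known wild types, handled identically, have gone dim. Then she looks just in front of each larva's eyes, at the olfactory placodes. If those still shine, she keeps the fish. That should be about one in four.

The evidence behind this is slim, so she first genotypes bright and dim fish from a practice round. For another species or storage disorder, she would have to establish that it works at all.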